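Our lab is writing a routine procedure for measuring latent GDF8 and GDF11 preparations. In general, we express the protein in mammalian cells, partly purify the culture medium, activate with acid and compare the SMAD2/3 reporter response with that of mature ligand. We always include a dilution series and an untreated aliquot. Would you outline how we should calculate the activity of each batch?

Base the calculation on what a selective antagonist removes. Acid may also unmask signaling by host proteins, which your present controls would credit to the expressed ligand. This background is not well characterized, so determine it for every batch, especially when expression is low.

1. Make a parallel empty-vector purification with the same input volume, fractions and concentration factor.
2. Keep untreated aliquots, and expose batch, mock and buffer to pH 2.5 for an hour before neutralizing.
3. Measure non-saturating dilutions in the presence and absence of 100 nM GASP1, which must silence a comparable amount of mature ligand.
4. Translate responses into concentrations using the matching standard. Subtract the GASP1 value from the uninhibited value and multiply by the dilution factor.
5. Require consistent dilutions, recovery of standard from activated mock, and resistant activity similar to that mock. Repurify batches in which background predominates.
6. Verify activation without acid on reporter cells given TLL2 protease plasmid one day earlier, including mock, GASP1 and cells without TLL2. The two routes may differ in efficiency.

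Record the outcome as GASP1-sensitive activity in mature-ligand equivalents.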